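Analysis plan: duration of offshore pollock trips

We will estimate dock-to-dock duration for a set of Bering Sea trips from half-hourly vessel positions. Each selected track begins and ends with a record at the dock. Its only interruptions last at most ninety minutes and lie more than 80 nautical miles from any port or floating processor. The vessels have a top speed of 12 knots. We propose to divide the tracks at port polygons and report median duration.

Polygon splitting merges trips when a port call leaves no record, so an interruption matters if a call could fit inside it. Here, ninety minutes at 12 knots covers only 18 nautical miles, while every delivery site is over 80 miles away. No detour is possible, whatever interrupted the signal, and both ends of each track are recorded. We will therefore keep trips whole across these interruptions, split at the polygons as proposed, subtract dock departure time from dock arrival time, and report the median.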